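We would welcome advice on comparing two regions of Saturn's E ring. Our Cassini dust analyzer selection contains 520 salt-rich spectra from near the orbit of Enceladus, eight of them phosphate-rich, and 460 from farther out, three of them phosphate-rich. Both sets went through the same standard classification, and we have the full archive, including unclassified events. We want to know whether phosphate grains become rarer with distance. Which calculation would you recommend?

Your two fractions could differ simply through how the recordings began. Spectra started by sodium reaching the multiplier have no Na⁺ line. That seems to cost phosphate grains their salt-rich classification, while cluster peaks preserve it for chlorides and carbonates. A region with more ion triggering would therefore look poorer in phosphate.

For each region, establish every event's trigger and calculate the impact-triggered proportion, f. The probability that all k phosphate grains would be impact-triggered by accident is f^k, with a binomial tail covering mixed cases. Three grains alone will say little.

If the association is convincing overall, keep only impact-triggered events in both numerators and both denominators. Compare the resulting fractions with exact binomial intervals. They may come out almost three times higher, but each region needs its own recount. Show the unrestricted values as low estimates and see whether your conclusion changes.

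Support for this mechanism is sparse, so search your unclassified ion-triggered events for peaks at 125, 165 and 187 u. State also that you assume composition does not affect triggering.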